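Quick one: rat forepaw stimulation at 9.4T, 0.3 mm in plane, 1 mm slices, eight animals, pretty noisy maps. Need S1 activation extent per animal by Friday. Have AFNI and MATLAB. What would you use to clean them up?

I'd use AFNI with light in-plane smoothing, about 0.6 mm FWHM, and a GLM that models the autocorrelation. Skip smoothing across slices, since forelimb S1 spans only two or three of them.

1. Run 3dDespike, slice timing correction and 3dvolreg. Check 3dToutcount and censor volumes with more than about 5 to 10% outliers. Drop runs with documented anesthesia or physiology problems.
2. Draw a brain mask, by hand if necessary, and smooth with 3dBlurInMask using -FWHMxyz 0.6 0.6 0, assuming slices are the third axis. If your headers were scaled by ten, use 6 instead. Then scale to percent change.
3. Fit all of each animal's runs together with 3dDeconvolve and 3dREMLfit, including drift and motion terms. Rat responses are faster than the human default, so check the average S1 time course and use one suitably shortened response model for everyone.
4. Threshold at voxelwise p < 0.001, with a cluster minimum from 3dClustSim using the residual estimates from 3dFWHMx -acf.
5. Count surviving voxels within an anatomically drawn contralateral S1 region. Each is 0.09 cubic mm. The same region on the other side is a useful noise check.

Extent depends heavily on smoothing and noise, so keep the settings and amount of data comparable across animals. Report percent signal change too, and check that the pattern holds at a second threshold and for volume above half the peak response.

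If the maps are still poor and the noise looks thermal, try NORDIC in MATLAB on the raw series before everything else. It works best with phase images and a noise scan, but also runs on magnitude alone. Test one animal first, and check for false positives, because it alters the noise statistics. If you only need to detect a response, 0.9 mm smoothing helps but inflates extent. For an animal with no surviving cluster, report that alongside its S1 response amplitude instead of lowering its threshold.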